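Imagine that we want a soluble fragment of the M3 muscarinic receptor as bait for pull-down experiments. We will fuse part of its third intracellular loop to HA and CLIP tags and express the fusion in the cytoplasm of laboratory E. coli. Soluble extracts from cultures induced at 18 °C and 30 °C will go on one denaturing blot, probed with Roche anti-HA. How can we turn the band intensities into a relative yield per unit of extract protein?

First establish whether one detection factor can describe the whole pool of tagged protein. A band's background-subtracted signal is S = kN, where N is the amount loaded and k describes how well it is detected.

If the protein matures into a second form, the sum becomes S = k₁N₁ + k₂N₂. That matters for a full-length M3 variant with a signal peptide and extracellular HA and CLIP tags in HEK293-derived cells. On denaturing blots, Roche anti-HA misses its abundant, mature, N-glycosylated form, so k₂ is effectively zero.

Our fragment stays in the bacterial cytoplasm. It never enters a secretory pathway and has no corresponding mature form, so N₂ is zero and S = kN holds.

The lane's total-protein signal is L = cP, where P is the protein loaded. Thus S/L = (k/c)(N/P). Within the linear range of one blot, k/c cancels between lanes:

Relative yield = (S/L at 18 °C) / (S/L at 30 °C).

Go ahead with anti-HA alone, and choose the temperature with the larger S/L.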